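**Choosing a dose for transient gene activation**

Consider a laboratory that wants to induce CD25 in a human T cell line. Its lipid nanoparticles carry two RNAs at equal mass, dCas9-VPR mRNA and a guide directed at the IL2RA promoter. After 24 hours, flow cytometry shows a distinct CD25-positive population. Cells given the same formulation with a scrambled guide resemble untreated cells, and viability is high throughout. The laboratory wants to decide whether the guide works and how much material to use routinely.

Equal-mass mixtures can mislead when dCas9-SAM is delivered as RNA. That system includes a separate MS2-p65-HSF1 activator, which in excess can activate a promoter without a targeting guide and so needs its own titration. Here the activator is dCas9-VPR, whose activation domains are all fused to dCas9. There is no separate MS2-p65-HSF1 to dilute, and the SAM ratio does not apply. The increase over the matched scrambled control is good evidence that the guide works, and an ordinary dose series is appropriate.

1. Keep the existing RNA ratio and measure the encapsulated RNA concentration, so that targeting and scrambled particles can be dosed equally.
2. Seed the same number of cells in each well. Prepare about six twofold steps of the complete formulation, spanning the dose already used.
3. Treat replicate wells with targeting or scrambled particles at each dose. Include untreated wells, and keep the final volume constant.
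4. Harvest at 24 hours, as before. Stain for CD25 and viability, gate on live single cells, and apply one positivity threshold to every sample.
5. At each dose, subtract the percentage of positive cells with the scrambled guide from that with the targeting guide. Plot this difference and viability against total RNA.
6. Choose the lowest dose that gives nearly the full response with acceptable viability. If the response is still climbing at the top of the range and the cells remain healthy, extend the series.
7. Confirm the choice on another day with a fresh particle preparation. If later experiments require sustained expression, add a time course at that dose.

The laboratory can then use this guide and formulation routinely, retaining the scrambled control in each experiment. The dose series should be repeated if the cells or lipids change, since either can alter delivery.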